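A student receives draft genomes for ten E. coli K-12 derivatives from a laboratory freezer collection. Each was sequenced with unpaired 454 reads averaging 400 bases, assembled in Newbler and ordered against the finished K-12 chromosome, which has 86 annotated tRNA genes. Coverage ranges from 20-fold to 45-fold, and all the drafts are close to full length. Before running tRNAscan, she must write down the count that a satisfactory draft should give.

Question 1. Most people would first take 86, perhaps subtracting duplicate copies. Why is that too high?

Answer. Tandem arrays longer than a read break contigs and tend to vanish entirely, leaving no representative copy. Most tRNAs in rRNA operons disappear too.

Question 2. What should she write down?

Answer. She should expect about 46, provisionally accepting 39–53. That window is unvalidated, so she should recentre it on the median of trusted, identically processed drafts.

Question 3. Should the 45-fold drafts have a higher target?

Answer. No. Additional reads of the same length still cannot span the repeats.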